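Reading quickly, I'd have guessed that washing yeast in sugar-free medium adds stress and strengthens azide's effect. Actually, the same dose slows particles inside washed cells much less. Direct addition probably acidifies the cytosol more, though why the wash protects is unknown.

Then there is rat visceral fat. In culture, angiotensin II lowers its lipoprotein lipase mRNA, but not detectably if the donor was fasted, probably because a relay protein has declined. Both cases tell me that matching the treatment doesn't match the material receiving it. That bears on my next job.

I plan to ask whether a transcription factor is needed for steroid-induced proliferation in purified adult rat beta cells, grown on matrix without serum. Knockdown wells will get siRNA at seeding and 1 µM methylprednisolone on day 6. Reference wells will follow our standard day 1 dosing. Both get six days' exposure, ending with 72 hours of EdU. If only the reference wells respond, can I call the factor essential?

My groups would share a dose but have different pasts. Five extra days in culture stand where the wash and the fast stood, though I can't assume a shared mechanism. They would push the knockdown result downward, and I could credit the factor with a role it doesn't have.

So I couldn't call it essential. Even unmanipulated, viable cells can lose this glucocorticoid response by day 6, for unknown reasons. I'll start steroid on day 3 in both knockdown and non-targeting siRNA wells, each with vehicle partners, and verify depletion that day. If I want a later readout, I'll keep treating, renewing every three days, since recruitment continues for about two weeks. I'll interpret a negative only if the non-targeting wells on that same schedule respond.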